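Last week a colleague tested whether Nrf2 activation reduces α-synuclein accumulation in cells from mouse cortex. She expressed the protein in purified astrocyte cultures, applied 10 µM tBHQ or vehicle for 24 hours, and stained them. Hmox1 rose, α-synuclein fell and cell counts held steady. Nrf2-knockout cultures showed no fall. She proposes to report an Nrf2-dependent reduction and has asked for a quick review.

Her reading is sound. The trouble with tBHQ arises in cortical neurons, whose antioxidant defences are weak. There it causes stress and can leave α-synuclein unchanged even after Nrf2 has been de-repressed. Her cells are astrocytes, which need no de-repression and do lower α-synuclein at this dose, so she has no reason to screen other activators. Steady counts argue against cell loss, and the knockout ties the effect to Nrf2. She should report it as proposed, describing it as a reduction in astrocyte α-synuclein burden.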